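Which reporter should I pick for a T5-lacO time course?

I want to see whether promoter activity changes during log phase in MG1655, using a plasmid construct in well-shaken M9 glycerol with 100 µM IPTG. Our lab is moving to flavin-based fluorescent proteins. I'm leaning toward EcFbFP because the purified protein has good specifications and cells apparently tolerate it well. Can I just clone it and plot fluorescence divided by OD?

Clone iLOV. With your promoter and medium, EcFbFP produces a ratio that keeps dropping through log phase. You would read that as the promoter switching off, yet iLOV or YFP in the same position gives an almost horizontal line.

Neither of your selection criteria protects you. EcFbFP drifts even when the cells grow normally. As a purified protein, it equals iLOV in quantum yield and is better loaded with flavin, but that doesn't make it a faithful reporter in a growing cell.

While you're cloning, make a YFP or GFP copy of the construct, keeping the promoter, plasmid and strain unchanged. Run replicates of both, plus cells expressing no reporter, on one well-aerated plate in your M9 glycerol with 100 µM IPTG. You can excite iLOV at 450 nm and collect at 495 nm. In each channel, subtract the reporter-free cells' fluorescence/OD, then look at the trends from OD 0.4 to 0.8.

If they match, use the iLOV plot as your promoter time course. If they diverge, measure the transcript and go by that.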